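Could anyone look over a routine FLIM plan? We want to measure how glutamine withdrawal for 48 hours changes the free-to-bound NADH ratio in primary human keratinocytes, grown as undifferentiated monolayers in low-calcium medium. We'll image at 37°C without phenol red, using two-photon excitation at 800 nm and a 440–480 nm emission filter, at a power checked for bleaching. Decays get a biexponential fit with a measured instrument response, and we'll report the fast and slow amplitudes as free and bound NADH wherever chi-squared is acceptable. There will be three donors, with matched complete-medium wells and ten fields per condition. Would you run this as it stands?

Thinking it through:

Ordinarily I would read the fast component as free NADH and the slow one as bound, and much of this plan supports that. Temperature is controlled, phenol red is absent, bleaching has been checked, and the instrument response is measured. Three donors is modest but workable with donor as the replicate. NADPH overlaps, as it always does, so the signal is really NAD(P)H.

Could the amplitudes shift without any change in binding? That would take another emitter contributing substantially, and 800 nm makes me pause. NADH two-photon excitation is strong around 710 to 750 nm and has fallen steeply by 800. Flavins are excited there, but the 440 to 480 nm filter rejects most of their emission. Keratin is harder to dismiss, since it fluoresces in this band and remains excitable at longer wavelengths. Low calcium limits differentiation and cornification, yet basal keratinocytes are still packed with keratins 5 and 14.

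Keratin's nanosecond-scale decay could be absorbed into both fitted components, especially the slow one, while chi-squared stays acceptable. Forty-eight hours without glutamine could shrink the NADH pool or alter cell size and keratin content. Either would change the background's share of the photons and mimic a change in the free-to-bound ratio. Matched wells and more fields would not correct that. I cannot say how large the contamination is, but I think it is a substantial risk at this wavelength.

I would not run it unchanged. I would move excitation to about 740 nm, resetting the power there. Since that reduces keratin's share without eliminating it, I would also test spare wells from both media with rotenone and, separately, FCCP. Large opposing intensity changes, with a higher fast fraction under rotenone, would make me comfortable reporting the amplitudes as predominantly free and bound NAD(P)H.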